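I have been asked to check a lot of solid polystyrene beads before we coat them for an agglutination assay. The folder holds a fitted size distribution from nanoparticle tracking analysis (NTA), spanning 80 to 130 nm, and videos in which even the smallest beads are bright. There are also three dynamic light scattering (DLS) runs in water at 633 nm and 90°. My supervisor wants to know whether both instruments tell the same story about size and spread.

I should put the NTA counts on an intensity basis and make the ordinary comparison. For each bin of diameter d and count N, I will calculate x = qd/2, with q = 0.0187 nm⁻¹, and then the solid-sphere weight Nd⁶[3(sin x − x cos x)/x³]². Once the weights sum to one, their mean diameter goes beside the DLS cumulant diameter, and their variance divided by the squared mean goes beside the polydispersity index.

Could that hide any real spread? It could if these were vesicles a few hundred nanometres across. With such optics, a hollow shell's brightness crests and then collapses within the population, so the converted width comes out too small. There I would keep the number weighting.

These beads are solid and end at 130 nm, however, and their first scattering minimum is around 480 nm. Brightness climbs steadily over the entire lot, and NTA sees the small end clearly. I will go ahead and convert, keeping the original figures so that I can compare both weightings against DLS as further lots arrive.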